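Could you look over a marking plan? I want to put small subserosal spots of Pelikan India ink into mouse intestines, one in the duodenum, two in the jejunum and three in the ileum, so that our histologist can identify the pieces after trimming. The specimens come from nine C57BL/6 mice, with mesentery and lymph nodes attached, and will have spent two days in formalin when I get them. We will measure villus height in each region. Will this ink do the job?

A hasty answer would reject your ink on grounds that belong to a different experiment. The choice matters when a subserosal injection has to travel to a lymph node in a living mouse. There, Pelikan India ink stays put without visibly draining, whereas AMI Chinese calligraphy ink reaches the node in seconds, going by a qualitative comparison of those two products.

Your specimens will be fixed, so no lymph will be flowing. All you need is pigment that remains where you place it and survives processing, which is a standard use of India ink.

Lay each intestine out from stomach to caecum, identify the three regions and blot the surface. Slide a fine needle just beneath the serosa and leave tiny spots in your one, two and three pattern, beside the stretches you intend to measure. Blot away the excess, trim the pieces so that each includes its spots, and give the histologist the key. Go ahead with your Pelikan ink and embed the pieces as usual.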